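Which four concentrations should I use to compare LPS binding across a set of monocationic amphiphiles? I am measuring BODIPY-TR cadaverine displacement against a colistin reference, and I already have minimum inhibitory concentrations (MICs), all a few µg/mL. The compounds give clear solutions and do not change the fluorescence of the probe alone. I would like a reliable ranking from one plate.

Most people would spread the doses widely, expecting a single charge to need a large excess. That can miss the informative range altogether. These compounds can displace much of the probe at a quarter of the MIC, and their signal can turn downward from roughly twice the MIC, making a good binder look poor.

The likely explanation is self-quenching of probe inside mixed amphiphile–LPS micelles. Your checks cannot exclude this, since those micelles require LPS and need not cloud the well. Staying below the critical micelle concentration is no guarantee either.

Choose one eighth, one quarter, one half and one times each MIC. Express readings as 100 × (F − F0)/(Fref − F0), with F for the sample, F0 for LPS plus probe, and Fref after excess colistin. Rank at matched molar concentrations where the curves still climb. Show any decline beyond replicate error, but omit it from fits.

Few compounds support this window, and the mechanism is unproven. If you can, first locate one compound's peak by titrating to four times its MIC under identical conditions.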